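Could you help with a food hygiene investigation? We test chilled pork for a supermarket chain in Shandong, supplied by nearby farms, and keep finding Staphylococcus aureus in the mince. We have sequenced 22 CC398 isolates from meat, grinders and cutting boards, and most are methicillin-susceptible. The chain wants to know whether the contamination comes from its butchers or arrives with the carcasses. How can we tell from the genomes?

Most people would check the three canonical SNPs and attribute every human result to the butchers. With Chinese pork, that could send you after the wrong source. The SNPs detect the livestock lineage common in Europe and North America, but China has an additional animal-adapted clade, pig MRSA included, that returns the human result.

1. Obtain Chinese animal CC398 genomes, ideally including some from your suppliers. This is the decisive step, since meat and equipment isolates cannot reveal a clade's host. Most of the regional clade is methicillin-susceptible, so avoid an MRSA-only panel.
2. Add regional farm worker and patient genomes and international references. Build a core-genome tree with recombination masked.
3. Mark the classic livestock clade using the SNPs. Its members usually carry tet(M).
4. Display host, SCCmec, resistance genes and scn, chp and sak on every branch.
5. Sort the remainder by supported clade. Those grouping with animals and lacking a complete immune evasion cluster are regional livestock strains, supported by tet(L), aac(6')-aph(2''), erm(B) and sometimes fexA. Those grouping with people, generally with immune evasion genes, are human-associated. Leave anything else unassigned.
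6. Establish local markers from farm and hospital collections of the same period. Require presence in at least 70% of both isolates and sequence types from one setting, and under 30% of both from the other. Farm MRSA may be overwhelmingly CC9, so verify the markers within CC398.
7. Check that hosts and genes tell a consistent story. One gene is insufficient, and aac(6')-aph(2'') is also common in hospital strains.

Either livestock clade points towards incoming carcasses, while a human clade points towards handling somewhere along the chain. People can carry livestock strains too, so confirm the route by swabbing staff and carcasses on arrival. Farm sampling is still too thin to predict which lineage your suppliers have.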